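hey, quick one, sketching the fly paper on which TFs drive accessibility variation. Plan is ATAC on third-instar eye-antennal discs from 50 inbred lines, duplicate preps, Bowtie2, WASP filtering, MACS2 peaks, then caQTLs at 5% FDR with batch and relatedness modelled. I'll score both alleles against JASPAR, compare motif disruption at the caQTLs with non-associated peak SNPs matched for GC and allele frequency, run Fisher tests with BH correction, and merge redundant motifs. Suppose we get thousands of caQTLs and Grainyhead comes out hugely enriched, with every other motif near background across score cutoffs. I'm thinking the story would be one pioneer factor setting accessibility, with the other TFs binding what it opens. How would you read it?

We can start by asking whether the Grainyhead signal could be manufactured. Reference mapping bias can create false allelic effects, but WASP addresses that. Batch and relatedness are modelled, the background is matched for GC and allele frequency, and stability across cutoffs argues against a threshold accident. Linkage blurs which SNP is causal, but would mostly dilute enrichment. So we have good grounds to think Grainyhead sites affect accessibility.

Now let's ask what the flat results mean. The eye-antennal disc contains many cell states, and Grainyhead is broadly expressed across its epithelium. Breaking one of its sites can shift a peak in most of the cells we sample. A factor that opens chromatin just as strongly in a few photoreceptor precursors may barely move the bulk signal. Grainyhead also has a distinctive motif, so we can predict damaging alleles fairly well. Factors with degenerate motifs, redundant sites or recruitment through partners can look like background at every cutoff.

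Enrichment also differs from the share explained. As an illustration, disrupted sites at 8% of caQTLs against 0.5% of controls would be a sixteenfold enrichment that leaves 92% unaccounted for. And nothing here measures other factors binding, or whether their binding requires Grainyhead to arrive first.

Can we give the restricted factors a fairer test? Some of their variants should still reach significance in bulk, especially at peaks open in only one cell type. But a few dozen such caQTLs would be pooled with thousands of unrelated ones, where matches to the same motif do nothing. That pulls enrichment toward background, and GC and frequency matching cannot undo it. Looking only where that cell type's chromatin is open would remove much of the dilution.

I would hold the single-pioneer story and use single-cell ATAC from third-instar eye-antennal discs to define accessible regions for each cell state. It needn't come from our lines, since it only supplies regions. Within each set, we compare caQTLs with non-associated SNPs from that same set, so ordinary motif content isn't mistaken for a genetic effect, and correct across all motif and set combinations. The pooled result supports Grainyhead as a broad contributor, while this test asks which other factors act locally.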